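A hasty reader of low T cell counts from the dura, the brain's outer membrane, might blame the mouse. But digesting this tissue before chemically stimulating it reportedly leaves fewer cells alive than the reverse order, possibly because freshly digested cells tolerate stimulation poorly.

Cultured cells can mislead too. Lifting them with trypsin drops a sensor for the signalling protein TC10 from almost fully on to baseline, by an unknown route. Proteins that switch TC10 off would then look useless. In each case, preparation changes the very property being measured.

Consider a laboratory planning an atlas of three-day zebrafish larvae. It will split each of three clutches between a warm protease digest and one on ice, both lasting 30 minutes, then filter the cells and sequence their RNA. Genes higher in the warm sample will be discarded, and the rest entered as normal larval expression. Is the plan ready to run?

Every sample here, including the reference, is dismantled while alive. Cells react within minutes to such treatment, and any reaction common to two samples vanishes from their difference. The protease step corresponds to digesting the dura or lifting the culture, and RNA counts to survival or sensor activity. Those readings fall, whereas stress transcripts rise, so the atlas would credit normal larvae with expression acquired in the tube.

Cold does reduce transcription, but larval cells digested on ice still turn on heat shock genes, along with a set peculiar to the cold. How much this distorts an atlas is not established.

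Digestion cannot be skipped or postponed here, so the laboratory should tag what is made during it. Add 10 mM 4-thiouridine to both digests, protected from light. After iodoacetamide treatment, tagged RNA shows T-to-C changes in sequencing. Run an unlabelled digest to measure background, and label intact larvae for the same 30 minutes before homogenising them. Genes heavily labelled in those larvae too may simply turn over quickly, while those heavily labelled only in digests should be flagged as induced.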